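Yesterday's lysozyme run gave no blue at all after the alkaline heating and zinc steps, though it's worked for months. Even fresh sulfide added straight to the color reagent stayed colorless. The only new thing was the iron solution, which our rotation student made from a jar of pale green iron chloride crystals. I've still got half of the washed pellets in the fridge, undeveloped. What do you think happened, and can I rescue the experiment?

The student almost certainly used ferrous chloride, which is pale green. You need ferric chloride, whose hexahydrate is yellow to orange-brown. Ferric iron is the oxidant that drives methylene blue formation, so ferrous iron leaves even fresh sulfide colorless.

Your remaining pellets are probably fine, because zinc sulfide keeps reasonably well for a few days when cold, capped and dark. Make new ferric chloride at your protocol's concentration. A common recipe is 30 mM, or 81 mg of the hexahydrate in 10 mL of 1.2 M hydrochloric acid. Before touching a pellet, test it with fresh sulfide and your existing diamine. Blue should appear within minutes. If it doesn't, remake the diamine next.

Once that works, develop the pellets today, ideally alongside standards stored with them. If you only have fresh standards, compare the lysozyme yield with your usual value to judge storage loss, and repeat the digestion if it is low. Write off the tubes you already acidified, since their sulfide has had time to escape or oxidize.

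It's worth adding "ferric, yellow-brown" to the recipe, as the two names are easy to confuse.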